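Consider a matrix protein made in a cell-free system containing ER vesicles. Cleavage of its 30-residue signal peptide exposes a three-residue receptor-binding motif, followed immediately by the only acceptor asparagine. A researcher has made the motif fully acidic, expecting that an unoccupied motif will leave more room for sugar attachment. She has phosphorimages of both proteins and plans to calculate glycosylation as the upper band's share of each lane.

Start from the possible fates of a chain with mature mass M. If it stays outside the vesicles, it keeps its signal peptide and weighs M + 30 × 0.11, or M + 3.3 kDa. If imported, cleaved and glycosylated, it weighs about M + 2.5. If only imported and cleaved, it weighs M.

The upper band can therefore be precursor. Remove that with proteinase K before calculating:

Glycosylated fraction = protected glycosylated signal ÷ total protected cleaved signal.

Next, consider which fate each protein meets. Receptor binding during translation need not exclude glycosylation, so wild type can reach M + 2.5. Acidic residues can prevent use of the intact sequon while allowing cleavage, leaving the mutant at M, opposite to her expectation.

Because charge can also move bands, M must be located experimentally. Substitute glutamine for the acceptor in both backgrounds and run a long gel. A mutant matching both standards, unmoved when Endo H lowers wild type, lacks the glycan. Always check this, since some acidic mutants are glycosylated and the scant evidence varies between labs.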